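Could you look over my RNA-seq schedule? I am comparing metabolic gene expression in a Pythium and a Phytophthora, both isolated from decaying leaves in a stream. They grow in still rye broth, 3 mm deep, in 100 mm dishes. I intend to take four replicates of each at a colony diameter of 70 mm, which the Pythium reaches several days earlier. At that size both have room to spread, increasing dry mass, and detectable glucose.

Harvest when about half or more of the free amino acids remain, starting your trials near 45 mm. That is 20% coverage, calculated as (colony diameter / dish diameter)², and half may already be gone. Your 70 mm gives 49% and is probably too late. Both weight gain and sugar can outlast the amino acids, and depletion can alter Phytophthora nitrogen metabolism sharply while scarcely changing Pythium.

First, reserve uninoculated broth from a single batch and pilot both isolates from 32 to 89 mm. Visit the Pythium several times daily. Filter each broth sample, precipitate its protein, and express analyzer measurements of free amino acids as a fraction of the reserved broth's value.

Next, grow spare dishes so you can pool small mats. Freeze and assay every dish's broth at collection, and sequence only cultures within a predetermined range. I suggest 40–70% remaining, although that is untested and may not exclude all starvation responses.

Finally, verify and report similar concentrations for both isolates. Treat high nitrate reductase expression as an extra warning in Phytophthora only.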